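Dear student,

Calcein violet and Sytox green are used to tell living tuberculosis bacteria from dead ones. You might expect formaldehyde, added afterwards, to spoil the distinction, since it kills the cells. Yet both stains come through, for reasons unknown, and a healthy growing culture still reads almost entirely live. A label can outlast a treatment that destroys much around it. Now to your question.

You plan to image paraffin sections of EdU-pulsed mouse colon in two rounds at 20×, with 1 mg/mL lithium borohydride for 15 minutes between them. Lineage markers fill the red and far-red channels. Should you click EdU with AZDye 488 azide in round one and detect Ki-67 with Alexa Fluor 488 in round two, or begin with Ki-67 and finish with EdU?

Either order trusts a treatment to remove a signal, and harshness alone guarantees nothing. Borohydride is your formaldehyde, and the clicked dye your viability stain, except that survival now works against you. Green left over from EdU would be scored as Ki-67, hiding labelled cells that lack it.

It happens that these two dyes behave differently, though the reason isn't known. Alexa Fluor 488 on antibodies bleaches well, while clicked AZDye 488 stays bright through two treatments. So take the second order. Image Ki-67, bleach, and confirm at your EdU settings that the green has gone. Then click for 30 minutes, a reaction that the earlier borohydride won't noticeably impair, and put nothing else in that channel afterwards.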